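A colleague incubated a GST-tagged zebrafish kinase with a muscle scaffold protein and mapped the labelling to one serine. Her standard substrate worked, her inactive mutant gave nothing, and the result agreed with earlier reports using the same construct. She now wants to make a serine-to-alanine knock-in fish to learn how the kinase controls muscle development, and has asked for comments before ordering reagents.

A GST-kinase preparation can have a wider substrate range than the kinase alone, even when its standard activity looks normal. The case for this fish rests on excluding that possibility. The inactive mutant cannot exclude it, because tag-enabled labelling also needs catalysis, and reports using the same construct could share the error.

I recommend holding the order for one experiment. She should cleave half of a batch, purify away GST and protease, and keep a mock-treated half, inspecting both by gel. Alongside a FLAG-tagged version, each should be titrated against the scaffold and the standard substrate at matched molarity, incubation time and exposure. From the linear range, she should calculate scaffold signal divided by standard signal, with background removed from each.

Comparable ratios would establish the reaction in vitro and make the fish a reasonable test of its importance. Selective loss of scaffold labelling would remove her present reason for linking that serine to this kinase, and even a muscle defect in the fish would not restore the link. Loss of both signals would call for fresh enzyme.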